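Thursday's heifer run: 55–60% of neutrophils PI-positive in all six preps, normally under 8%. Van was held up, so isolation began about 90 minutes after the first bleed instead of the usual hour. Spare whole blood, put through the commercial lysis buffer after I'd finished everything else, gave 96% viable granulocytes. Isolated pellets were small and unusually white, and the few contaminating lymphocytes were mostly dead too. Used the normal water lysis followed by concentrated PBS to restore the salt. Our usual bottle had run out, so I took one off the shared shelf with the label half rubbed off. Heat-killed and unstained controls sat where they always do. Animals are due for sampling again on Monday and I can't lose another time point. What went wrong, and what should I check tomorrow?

The shelf bottle is the prime suspect. It was probably 1× PBS rather than concentrate, leaving the cells severely hypotonic after the water step. That fits the small white pellets and dead lymphocytes. An overly strong or different solution is also possible. Ninety minutes is well inside the usual working limit of about three hours for cattle neutrophils. The healthy spare blood, processed even later, clears the van delay and the animals, and your controls argue against a staining problem.

Tomorrow, I would do the following:

- Set the bottle aside and test it against known PBS. Mix it with water in your protocol's proportions, which should give about 280 to 300 mOsm/kg and pH 7.2 to 7.4. Without an osmometer, compare conductivity with 1× PBS, which reads roughly 15 mS/cm.
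- Make or open fresh concentrate, confirming the strength your volumes require.
- Split any fresh bovine blood between the suspect bottle, new concentrate and commercial lysis buffer, then compare yield and PI staining. Death only with the suspect bottle settles it. If both water preps fail, replace the water and check that exposure is limited to your usual time, typically about 30 seconds.

On Monday, use the verified concentrate, take one sample through first, and hold back spare blood from each heifer. Start the rest within three hours of bleeding, since neutrophils age even in chilled blood. Commercial lysis is your fallback, provided it is fixative free, but record the method change. Exclude Thursday's isolated cell results.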